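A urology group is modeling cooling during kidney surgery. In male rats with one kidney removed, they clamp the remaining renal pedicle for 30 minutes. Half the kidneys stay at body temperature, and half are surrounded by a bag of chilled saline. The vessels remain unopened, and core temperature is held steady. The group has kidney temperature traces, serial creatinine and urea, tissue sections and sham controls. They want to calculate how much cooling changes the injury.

The usual approach subtracts the warm group's injury from the cold group's and credits the difference to temperature. Its flaw appears when cooling also changes what is inside the kidney, so we should derive whether that happens here.

1. Write the warm group's mean day 1 creatinine as W = B + I, where B is the sham level and I is the rise from ischemia. At 30 minutes, I is modest.
2. Write the cold group's mean as C = B + I + T + F + R. Here T is the effect of cooling, F is the effect of replacing blood with flush fluid at that temperature, and R is the effect of opening and repairing vessels.
3. Subtract to obtain C − W = T + F + R. With a cold saline flush, this total can be positive, and the extra injury can last through day 5. Unbuffered salt solution may promote swelling as sodium pumps fail. Saline is similarly harmful at 4 and 15 °C, while preservation solution causes less injury, especially at 4 °C.
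4. Apply the actual procedure. The saline stays in a bag outside the kidney, and no vessel is opened. Both groups retain their blood, so F = 0 and R = 0, leaving C − W = T.

The ordinary subtraction is therefore correct. Confirm matched clamp times, normal shams and improvement in the warm group by day 3. Report C − W with a two-sided confidence interval, and follow creatinine, urea and blinded necrosis scores through day 5. Any benefit may be small because the warm insult is mild. For 80% power at α = 0.05, allow about 16(s/d)² + 1 rats per group, plus losses, using a pilot difference d and standard deviation s.

Reports on flush injury are mixed across laboratories, so check it with unflushed and preservation-solution controls if arterial flushing is ever introduced. The present design can proceed unchanged.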